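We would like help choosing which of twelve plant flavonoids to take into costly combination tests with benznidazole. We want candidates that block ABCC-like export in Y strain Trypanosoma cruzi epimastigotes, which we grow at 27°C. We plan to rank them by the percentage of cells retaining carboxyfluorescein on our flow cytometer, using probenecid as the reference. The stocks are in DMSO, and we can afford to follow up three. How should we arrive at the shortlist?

Most people would screen at 27°C and take the top three. But even probenecid and indomethacin shift few of these cells at that temperature, so your reference would be faint and useful candidates could look inactive. At 37°C those drugs shift roughly three to eight times as many cells. Your flavonoids may not all share that gain, but 37°C is the place to start.

1. Divide each culture into a main 37°C arm and a parallel 27°C arm. Hold each at its temperature through loading and efflux.
2. In both, prepare the candidates, matched solvent controls, 7.5 mM probenecid and 200 µM MK-571. MK-571 works clearly even at 27°C, so its success there does not show that you could detect weaker inhibitors.
3. Load for 30 minutes with 5 µM carboxyfluorescein diacetate in RPMI with glucose, with the compounds present. Include compound-only tubes, because some flavonoids fluoresce.
4. Measure an aliquot at once to identify compounds that alter loading.
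5. Move the remaining cells to dye-free RPMI containing the same compounds, and incubate for 30 minutes.
6. Add a dead-cell stain to each 37°C treatment, including the references, and acquire the samples.
7. Confirm energy dependence in separate tubes. Pretreat for 60 minutes with 40 mM azide in glucose-free PBS at the arm's temperature, then do loading and efflux in PBS, with a PBS control.
8. Set gates from each arm's own controls. Score each compound as its percentage of live, dye-retaining cells minus the solvent control's percentage, and repeat with independent cultures.
9. Set aside compounds whose scores are explained by killing, their own fluorescence or altered loading.

Use the 27°C scores to describe activity at the growth temperature, without rejecting a compound for a weak score there alone. Send the three remaining compounds with the largest reproducible shifts at 37°C into the benznidazole tests.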